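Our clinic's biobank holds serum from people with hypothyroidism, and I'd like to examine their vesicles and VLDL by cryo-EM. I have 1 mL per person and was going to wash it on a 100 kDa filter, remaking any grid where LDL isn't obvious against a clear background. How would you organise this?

I would use size exclusion chromatography. Healthy human plasma washed on that filter looks highly grainy, with VLDL visible and LDL indistinct, judging from limited images, and a column clears the grain. LDL visibility in patient serum is unsettled, so assume nothing either way, and don't remake filtered grids merely for graininess and unclear LDL.

Pass the serum through an 800 nm filter and run 0.5 mL in DPBS on a 35 nm qEVoriginal Gen 2 column. Following the initial 2.9 mL, save four 0.4 mL fractions and examine the second for vesicles and VLDL.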